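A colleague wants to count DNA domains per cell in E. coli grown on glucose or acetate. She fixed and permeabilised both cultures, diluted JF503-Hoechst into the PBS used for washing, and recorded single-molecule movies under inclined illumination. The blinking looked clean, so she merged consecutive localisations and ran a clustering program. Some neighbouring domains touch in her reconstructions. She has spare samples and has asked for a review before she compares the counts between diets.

The choice to revisit is the PBS. It seems sensible, because transient binding needs no switching buffer and thiols darken many dyes. However, this probe is brighter in Tris with cysteamine (MEA), and its binding times remain similar. Since localisation error scales roughly as 1/√N for N photons, the expected reduction of about a third is worth around twice the signal. Extra blur can fuse neighbouring domains, and adjusting the clustering cannot recover the missing photons. She should reacquire as follows.

1. Treat both sets of fixed cells with 0.5% Triton X-100 for 45–60 minutes, if not already done, and wash them.
2. Make fresh imaging buffer containing 100 mM Tris, 100 mM MEA and 10 mM NaCl. Adjust it to pH 8.0 with the MEA already dissolved. It needs no oxygen scavenger.
3. Begin with 400 pM probe and work towards 800 pM, stopping short of overlapping spots. Titrate for each culture, since growth conditions affect the optimum.
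4. Collect 10,000–15,000 frames with HILO illumination at 1–5 kW/cm². Use 20–30 ms exposures to match events lasting about 20–50 ms.
5. Image one set of cells in both PBS and the new buffer, holding the settings constant and washing at least three times at the exchange. Compare photons per frame and nearest-neighbour (NeNA) precision before any merging.
6. Check that events have not shortened, which could signal induced blinking, and that the localisation rate holds steady.
7. Merge consecutive localisations, then cluster both cultures with the same parameters, using only movies from the new buffer.

The advantage is established for the whole recipe in fixed E. coli, and its mechanism is unproven. To attribute it to the thiol, she would need a matched control without MEA. For counting domains, she can simply adopt the complete recipe.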